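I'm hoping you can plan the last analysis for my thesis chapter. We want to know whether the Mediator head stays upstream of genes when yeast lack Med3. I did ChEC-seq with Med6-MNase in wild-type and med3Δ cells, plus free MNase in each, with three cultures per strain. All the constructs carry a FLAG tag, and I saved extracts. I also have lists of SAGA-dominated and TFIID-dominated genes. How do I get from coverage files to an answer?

Check whether the deletion changed your enzymes before you divide by anything. Run an anti-FLAG western comparing both proteins across genotypes, and view the two depth-scaled free-MNase tracks together. The deletion may affect the promoter driving free MNase or loosen chromatin, and the extra signal can survive depth scaling. Twice the control signal would read as a loss of half your Med6, even if none had left.

If either check shows a difference, measure upstream signal against the transcription end site (TES) in the same library. TESs are accessible and should carry no Mediator, so they report background cutting at that sample's own enzyme dose.

1. For every gene, obtain U by adding up the signal in the 500 bp upstream of its transcription start, on the appropriate side for its strand.
2. Obtain T from 250 bp on either side of its TES.
3. Put both in counts per million, and average the cultures that agree. Set a minimum T where replicate ratios begin to scatter.
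4. Work out E = log2(U/T) for each strain, followed by D = E(med3Δ) − E(wild type).
5. Show E for free MNase beside Med6, without subtracting it or dividing by it. It should be low and comparable in both genotypes, and wild-type Med6 should clearly exceed it. If it shifts as much as Med6, don't interpret D as binding.
6. Compare E between genotypes within each of your lists using a Wilcoxon rank-sum test.
7. Rerun the analysis without TES windows that overlap a neighbor's bound upstream region.

This plan fails if Med6 occupies gene ends or the deletion selectively alters their accessibility. It gives enrichment over background and can miss modest changes, especially with a weakly cutting fusion. If Med6-MNase is itself scarcer, a drop remains ambiguous. Evidence for the approach is thin, so keep your claims to gene sets, and back up the central one with ChIP or rapid Med3 depletion that preserves fusion levels.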